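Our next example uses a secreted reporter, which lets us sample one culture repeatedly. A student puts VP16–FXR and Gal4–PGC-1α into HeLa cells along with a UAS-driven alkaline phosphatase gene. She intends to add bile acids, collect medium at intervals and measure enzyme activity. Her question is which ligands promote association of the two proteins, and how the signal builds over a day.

Ordinarily, people transfect just the hybrids and reporters, reasoning that Gal4 makes RXR redundant. But FXR can need its partner for coactivator recruitment too, so even a powerful agonist may yield a flat time course. Changing the reporter cannot repair that.

She should coexpress RXRα without either fusion domain, beginning with as much plasmid as she uses for FXR. Because support is limited, she should compare several amounts against empty vector, testing strong and weak agonists against matched vehicle. The smallest amount giving consistent induction then goes into every culture.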